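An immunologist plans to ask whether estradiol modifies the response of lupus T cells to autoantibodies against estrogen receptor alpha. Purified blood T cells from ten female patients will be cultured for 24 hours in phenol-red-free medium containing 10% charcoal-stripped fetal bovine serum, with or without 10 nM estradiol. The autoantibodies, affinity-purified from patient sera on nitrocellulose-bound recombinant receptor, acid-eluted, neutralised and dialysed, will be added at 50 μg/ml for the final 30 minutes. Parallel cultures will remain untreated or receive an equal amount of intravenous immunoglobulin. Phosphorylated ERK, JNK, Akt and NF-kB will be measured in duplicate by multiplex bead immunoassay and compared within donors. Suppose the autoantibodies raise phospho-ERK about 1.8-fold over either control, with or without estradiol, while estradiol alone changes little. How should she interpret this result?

The rise over both untreated and immunoglobulin-treated cells indicates that ERK activation is due to the autoantibody preparation and is not a general effect of adding IgG. Whether estradiol modifies it depends on comparing that rise between hormone conditions within each donor.

Background estrogen could hide an effect if it already occupied most receptors in the control cultures. However, phenol red is absent, and stripped serum diluted tenfold should contribute roughly picomolar estradiol at most. That is well below the receptor's dissociation constant of a few tenths of a nanomolar, while 10 nM is near saturating. The comparison therefore spans largely empty and largely occupied receptors. Little change with estradiol alone is also unsurprising, since rapid hormone signalling through ERK would usually have subsided by 24 hours.

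She should report the paired difference in fold response with its confidence interval, showing how small an effect ten donors can exclude. The autoantibodies activate ERK in lupus T cells without needing added estradiol, and 24 hours of 10 nM estradiol does not detectably enhance or suppress that response.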